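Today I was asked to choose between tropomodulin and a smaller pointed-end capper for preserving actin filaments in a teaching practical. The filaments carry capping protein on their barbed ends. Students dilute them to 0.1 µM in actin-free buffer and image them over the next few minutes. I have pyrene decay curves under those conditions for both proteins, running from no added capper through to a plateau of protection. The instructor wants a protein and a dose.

The natural first move is to fit the decay curves and compare their midpoints. Is there any reason not to?

That comparison misleads when it is used to claim affinity or potency against growth, because some cappers block addition at far lower concentrations than they need to slow loss. I would then need a separate nanomolar elongation titration. But these filaments sit at 0.1 µM total actin, well below the pointed-end critical concentration of about 0.6 µM. Even complete disassembly couldn't supply enough monomer for net growth. Subunit loss is what the instructor needs to prevent, and it is what the curves measure.

So I'll fit each trace with a single exponential and divide its rate by the rate without pointed-end capper. Then I'll fit r = 1 − A·c/(K + c), where c is dose, A is maximal protection and K is the half-maximal inhibitory concentration.

I'll pick whichever protein gives the lowest remaining rate at a dose we can afford. About nine times K delivers 90% of its maximal protection. The existing data are enough.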